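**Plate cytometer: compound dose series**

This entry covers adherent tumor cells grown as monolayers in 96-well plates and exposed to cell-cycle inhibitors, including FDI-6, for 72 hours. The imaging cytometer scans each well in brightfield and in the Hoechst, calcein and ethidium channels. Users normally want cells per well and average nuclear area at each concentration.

Set calcein as the instrument's primary object channel and turn off nuclear seeding. A drug such as FDI-6 can leave roughly half the cells without visible nuclei, and ethidium may not mark them, so Hoechst-based detection omits affected cells without warning.

1. Outline bodies with no roundness filter, because treated cells may be thin.
2. Add ethidium-positive cells and flag brightfield-only bodies, because calcein can be weak or absent.
3. List inseparable clusters as colonies, since their nuclei cannot give a dependable count.
4. Detect DNA separately and link each piece to its body, so that several fragments still count as one cell.
5. Retain bodies lacking DNA signal and leave their nuclear area blank, since zeros would distort the average.
6. Export cell totals and the fractions with fragmented and undetectable nuclei beside nuclear area, because area describes only visible nuclei.
7. Compare with blinded manual counts at each dose, as the effect's size is poorly known across compounds. Nearly all vehicle cells should show nuclei.
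8. Confirm absent nuclei with another DNA dye, because Hoechst staining itself may have failed.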